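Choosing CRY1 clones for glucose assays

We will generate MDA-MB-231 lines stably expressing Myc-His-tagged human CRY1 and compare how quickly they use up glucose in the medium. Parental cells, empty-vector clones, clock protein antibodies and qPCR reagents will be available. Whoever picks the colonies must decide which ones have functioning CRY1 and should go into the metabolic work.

1. Hold on to clones that lack extra CRY1. A working line in this host can have less total protein than its parent despite over tenfold more CRY1 mRNA. How often this happens is unknown.
2. Grow several independent transfectants and empty-vector clones in one culture format. Suspension growth can itself lower CRY1, and a lone clone may simply have started with low clock output.
3. Blot equal protein for CRY1, normalizing to actin. Quantify the slower tagged band, the endogenous band and their sum, since endogenous weakening can hide the addition.
4. Measure DBP mRNA, because this direct target should fall. Blot for supporting changes: less PER1 and PER2, and more BMAL1.
5. Compare with the controls. If DBP falls reproducibly without extra protein, stop selecting on abundance. If it falls only with extra protein, abundance is usable. If controls vary as much as transfectants, try pools or inducible expression.
6. When abundance is set aside, first try advancing every tagged-band clone, however faint. Use the most reproducible repressors for glucose assays.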